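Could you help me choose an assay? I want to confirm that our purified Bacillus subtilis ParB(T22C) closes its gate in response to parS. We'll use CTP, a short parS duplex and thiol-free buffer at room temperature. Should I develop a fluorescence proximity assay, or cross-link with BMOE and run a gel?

The usual worry is that a reducing agent will consume the BMOE, but your buffer has no thiols.

You would be sampling a temporary state, which can mislead when departures mask arrivals. Abdominal macrophage counts, for instance, can be normal despite poor migration, possibly because entry and exit both slow. For closure to go unseen, gates must reopen fast enough to leave almost none shut. That presumably happens in cells, where T22C barely cross-links despite abundant chromosome-bound ParB.

Your protein is purified, however, and under those conditions CTP and parS give a clear dimer. Use BMOE. Set up matched reactions with and without parS, cross-link, quench and run SDS-PAGE. Divide dimer by total ParB in each lane, and take a parS-dependent rise as your confirmation.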